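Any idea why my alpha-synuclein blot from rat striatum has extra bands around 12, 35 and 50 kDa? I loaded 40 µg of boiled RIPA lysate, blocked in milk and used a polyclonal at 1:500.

My best bet is that the 35 and 50 kDa bands are cross-reactivity, encouraged by plenty of lysate and concentrated polyclonal. The 12 kDa band could be real C-terminally truncated synuclein, formed in vivo or during extraction. The monomer runs around 15 to 18 kDa, and I wouldn't call the upper bands oligomers based on size.

1. Run a secondary-only strip. Rat IgG heavy chain from residual blood can give a 50 kDa band, which a rat-adsorbed secondary should remove.
2. Load 10 to 20 µg and try the primary at 1:2,000, with fresh reducing agent in the samples. This often cleans things up, although it doesn't establish specificity.
3. Probe a parallel lane with a monoclonal that recognises rat synuclein, such as Syn-1 (clone 42). Better still, borrow Snca knockout brain, since any band that persists there is off-target. C57BL/6JOlaHsd mice naturally lack the gene.
4. Prepare fresh lysate on ice with protease inhibitors. If the 12 kDa band fades, it was probably degradation. If Syn-1 detects it but an extreme C-terminal antibody doesn't, truncation is likely.

Fix the membrane in 0.4% PFA for 30 minutes straight after transfer, ideally using 0.2 µm PVDF, because the monomer washes off easily. If you only need total synuclein, quantify the monomer once you've confirmed its identity.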